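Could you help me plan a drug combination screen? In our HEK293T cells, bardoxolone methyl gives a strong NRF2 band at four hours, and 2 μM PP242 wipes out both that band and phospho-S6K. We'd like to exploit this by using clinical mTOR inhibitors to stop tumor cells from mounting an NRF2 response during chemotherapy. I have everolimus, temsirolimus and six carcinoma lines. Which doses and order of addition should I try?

Before choosing schedules, find out whether other ways of inhibiting mTOR reproduce your result. In HEK293T cells, NRF2 induction can be sensitive to PP242 and indifferent to Torin1, rapamycin and starvation. A short-lived protein does not automatically need mTORC1, and your clinical drugs may lack the activity you want.

1. Repeat your assay, with and without bardoxolone methyl, under vehicle, PP242, Torin1, 100 nM rapamycin, and serum and amino acid withdrawal.
2. Give Torin1 priority, as it offers an independent active-site block. Begin at 250 nM and find doses at which it and PP242 suppress phospho-4E-BP1 and phospho-S6K alike.
3. Take stimulated minus unstimulated NRF2, corrected for loading, and test each treatment against vehicle.

If only PP242 works, it is probably acting off-target, and this rationale for the screen falls away. If Torin1 works too, confirm genetically, and look at rapamycin before choosing its analogs everolimus and temsirolimus.

The discrepancy is lightly documented and other groups get mixed results, so repeat the check in your carcinoma lines at your intended exposure times.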